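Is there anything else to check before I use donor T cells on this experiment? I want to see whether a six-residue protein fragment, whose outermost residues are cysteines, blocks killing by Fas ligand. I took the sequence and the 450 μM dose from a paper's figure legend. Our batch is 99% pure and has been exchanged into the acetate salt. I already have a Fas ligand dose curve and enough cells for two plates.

Look at how the termini are written on your synthesis certificate. H- and -OH mean they are free, and Ac- and -NH2 mean they are blocked. Then consult the paper's methods, because a legend may leave the blocking groups out.

This matters more than purity or salt form. A cysteine-ended peptide that protects when acetylated and amidated can be severely toxic without those groups. If yours lacks them, assume that 450 μM will harm the T cells until you show otherwise, and order a capped batch. One possible cause is peroxide from metal-catalyzed oxidation of a thiol beside a free amine, which purification would not prevent. Neither that mechanism nor the toxic threshold has been established.

Spend your first plate on peptide alone, spanning about 10–600 μM in the intended culture conditions, with extra catalase wells to probe the peroxide idea. Subtract the blank from every reading and divide by the corrected untreated value. Use the second plate to challenge cells with reduced, capped peptide present, at doses scoring about 0.9 or better, with reductant-matched controls.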